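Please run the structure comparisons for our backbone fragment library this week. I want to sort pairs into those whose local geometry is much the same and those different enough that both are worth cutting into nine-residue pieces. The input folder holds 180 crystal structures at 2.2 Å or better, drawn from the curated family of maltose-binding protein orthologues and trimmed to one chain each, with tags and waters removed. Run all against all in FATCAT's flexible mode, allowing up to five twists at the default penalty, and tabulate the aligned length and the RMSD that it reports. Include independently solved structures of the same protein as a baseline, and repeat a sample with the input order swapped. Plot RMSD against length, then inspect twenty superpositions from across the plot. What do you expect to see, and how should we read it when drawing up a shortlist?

I expect most pairs to align over much of their roughly 370 residues, with repeat structures of one protein below about 1 Å and distant orthologues trailing towards shorter alignments and higher RMSDs. Maltose-binding protein closes around its ligand, and FATCAT should absorb much of that movement with a twist or two, so open and closed forms may look nearly identical. That suits this library, because rotating a domain leaves almost all its nine-residue pieces unchanged.

Could the twists run out? Five should be ample for two lobes, even though the chain crosses between them several times. With none, hinge motion would masquerade as fragment diversity, while with many cheap ones, real differences could be fitted away. The default penalty makes that unlikely here. A modest closure might fail to earn a twist and so inflate the RMSD, but the same-protein pairs should reveal that. They also cover coordinate error and crystal packing, and the swapped runs cover order dependence.

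I am less sure about isolated loops. Nine residues displaced by 3 Å would lift a 0.5 Å RMSD only to about 0.7 Å, and a very different loop may simply drop out of the alignment. Plotting length helps catch the second case, and the twenty superpositions should show how often the first occurs. Either way, such a pair would still yield mostly duplicate fragments, so the sorting remains useful.

I'll run the comparisons as specified. Pairs with nearly complete alignments and RMSDs within the same-protein spread can share one representative. Pairs with clearly higher RMSDs, or shorter alignments than missing residues and ragged ends explain, go on the shortlist for cutting both, with the inspected superpositions settling where that boundary falls.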